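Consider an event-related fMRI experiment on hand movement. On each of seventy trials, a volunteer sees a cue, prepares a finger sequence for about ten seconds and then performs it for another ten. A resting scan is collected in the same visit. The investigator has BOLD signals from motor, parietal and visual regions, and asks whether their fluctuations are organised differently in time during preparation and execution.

Most people would first string the preparation periods together, estimate a Hurst exponent and set it beside the value for the uncut run. However, joining brief, event-locked pieces tends by itself to lift the exponent towards that of segmented rest, so an increase says little about preparation.

Instead, build three series of equal length per region. Join ten-second pieces from preparation onsets in order, do likewise for execution, and join shuffled ten-second pieces of rest. Demean and cumulatively sum each series, subtract quadratic fits in windows of size s, and calculate the root-mean-square residual F(s). After averaging F(s) over sessions, fit log F against log s across small scales where all three curves are straight. The slope is H.

Contrast these three slopes within each region, since averaging over the brain can conceal the differences. They index short-scale structure only. The upward shift has not been established for every trial timing and may fail in heavily engaged motor areas, so measure it against the uncut run.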